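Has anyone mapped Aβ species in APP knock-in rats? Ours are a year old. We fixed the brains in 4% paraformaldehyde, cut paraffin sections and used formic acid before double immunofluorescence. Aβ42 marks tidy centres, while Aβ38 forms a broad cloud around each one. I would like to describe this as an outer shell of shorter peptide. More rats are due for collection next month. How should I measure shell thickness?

Find out whether the shell survives a change of fixative before measuring it. In knock-in mice, paraformaldehyde followed by formic acid can produce just this cloud, whereas Bouin's or Davidson's fluid gives solid plaques. Your tidy Aβ42 is no reassurance, because that stain changes little. The evidence is qualitative and comes from mice, so rats need their own pilot.

Perfuse a few with saline and halve each brain. Put one side in paraformaldehyde and the other straight into about twenty volumes of Bouin's for a day at room temperature, checking that this fixes the larger tissue throughout. Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry, as it becomes explosive.

Embed both, cut at 6 µm and apply 98% formic acid for four minutes. Stain for N-terminal Aβ, double-label Aβ38 and Aβ42, and keep imaging settings identical. If the cloud disappears with Bouin's, treat it as a preparation effect and use Bouin's for your mapping. Meanwhile, describe it as possibly artefactual.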